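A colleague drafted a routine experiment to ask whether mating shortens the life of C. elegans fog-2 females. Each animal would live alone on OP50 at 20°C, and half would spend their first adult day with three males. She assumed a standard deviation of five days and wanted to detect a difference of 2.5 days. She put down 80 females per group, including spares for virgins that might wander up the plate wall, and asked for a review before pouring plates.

Raise the number to about 160 virgins and 160 successfully mated females, because only 40–45% of either group may die of old age.

The draft guards against a minor loss. Very few virgin females are likely to dry out on the wall, but over half can rupture, with the intestine pushing out through the vulva. Brief mating nearly abolishes rupture. However, one day with males supplies enough sperm for reproduction to outlast reliable egg laying, so expect about half of the mated females to be lost to larvae hatching inside them. Starting with 80 would leave only about 32–36 usable deaths.

Revise the plan as follows.

1. Calculate the age-related deaths needed. For 80% power at two-sided 5% significance, use 16 × (standard deviation / difference)². Here that is 16 × (5 / 2.5)², or 64 per group.
2. Divide by the fraction retained. Using 0.40 gives 160, and a cautious 0.33 gives 194.
3. Add a separate allowance for failed matings. If you provisionally assume that seven in ten succeed, obtaining 160 mated females takes about 230 crosses.
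4. Write down what counts as rupture before scoring begins, and log the day and cause of every loss.
5. Tabulate exclusions by cause and group. Matching totals can conceal that the groups have lost different kinds of animals.
6. Report lifespan among retained females as conditional on escaping rupture and hatching. Censoring can also be biased, so repeat the comparison with both events counted as deaths.

These allowances rest on limited evidence, and results from other laboratories are mixed. Check them with a pilot under your own conditions, and follow it to the last death so that late ruptures are counted.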